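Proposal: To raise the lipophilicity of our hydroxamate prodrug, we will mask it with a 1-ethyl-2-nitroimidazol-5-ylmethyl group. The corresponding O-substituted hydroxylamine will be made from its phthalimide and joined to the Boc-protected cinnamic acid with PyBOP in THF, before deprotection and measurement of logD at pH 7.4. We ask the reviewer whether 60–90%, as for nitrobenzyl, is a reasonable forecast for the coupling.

Review: The forecast is taken from a fairly distant member of the reagent family. A range drawn from successful examples leaves out those that fell apart before they could be used, so it can flatter a new case. The nearest relative is usually the more informative one.

Here that relative is the 1-methyl compound, whose hydroxylamine is too unstable for coupling to be a practical route. The cause is unknown, so I can only suspect that the ethyl version shares the fault. If it does, your estimate will be much too high, and you may have nothing to measure. Quantitative NMR of a small sample, just after release and again over the intended coupling time, should show whether it survives.

I would base the proposal on the route that works for the methyl compound, which is to prepare the N-protected hydroxamic acid and then alkylate it. Use sodium hydride in dry DMF at −5 °C for 20 minutes, followed by the chloromethyl nitroimidazole and 18 hours at room temperature. Specify alkylator precautions and small, unheated batches, as this base and solvent can undergo thermal runaway. Cite 70–85% as the methyl precedent, and establish your own figure with a pilot at 1.0–1.1 equivalents each of base and chloride.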